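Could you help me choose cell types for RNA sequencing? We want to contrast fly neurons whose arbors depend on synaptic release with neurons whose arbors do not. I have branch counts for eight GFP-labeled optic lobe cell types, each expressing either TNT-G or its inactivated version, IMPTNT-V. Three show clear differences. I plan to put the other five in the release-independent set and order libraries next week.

Hold the order, because IMPTNT-V can slightly alter branching itself and may retain some activity, making a mildly responsive neuron look independent. Evidence for this is limited, so check your five candidates directly.

Raise reporter-only flies alongside both toxin genotypes, matching driver and background. From the mean counts, calculate TNT-G minus reporter-only, IMPTNT-V minus reporter-only, and TNT-G minus IMPTNT-V, each with a confidence interval. Admit a cell type to the independent set only if all three intervals exclude meaningful changes. If both toxin lines shift together, leave it unclassified.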